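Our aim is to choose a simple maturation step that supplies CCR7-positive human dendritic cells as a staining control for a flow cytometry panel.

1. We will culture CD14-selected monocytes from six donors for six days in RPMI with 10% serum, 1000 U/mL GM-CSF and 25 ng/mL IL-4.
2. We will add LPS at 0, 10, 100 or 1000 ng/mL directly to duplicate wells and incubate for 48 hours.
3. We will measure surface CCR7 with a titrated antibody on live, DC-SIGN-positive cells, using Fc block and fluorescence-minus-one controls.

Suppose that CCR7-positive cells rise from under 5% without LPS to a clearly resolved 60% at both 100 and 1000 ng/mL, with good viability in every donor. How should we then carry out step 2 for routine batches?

A tenfold increase in LPS, from 100 to 1000 ng/mL, leaves the CCR7-positive fraction at 60%, so I read the response as having levelled off. I would not expect extra LPS to recruit the remaining cells, and a staining control does not need them. A clearly resolved positive population beside a negative one is useful for showing that the antibody works.

I could be tempted by 10 ng/mL, but its result is not stated, and the saving would be trivial. If that dose lies on the rising part of the curve, it would also be more sensitive to differences between donors or LPS preparations. At the other end, I would worry about toxicity or a falling response, but good viability and the same positive fraction at 1000 ng/mL suggest a comfortable margin above 100.

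The incubation time raises a similar question. CCR7 takes time to reach the surface, while prolonged stimulation can eventually cost viable cells. A shorter incubation might work, but 48 hours already gives healthy, well resolved cells in all six donors, so I see no problem that changing it would solve.

Could the signal be misleading? Maturation can alter autofluorescence and nonspecific binding, but the fluorescence-minus-one controls address the former, and Fc block, antibody titration and live gating make the latter an unlikely explanation for a rise from under 5% to 60%. Adding LPS without changing the medium evidently works too, so neither spent medium nor residual IL-4 is preventing an adequate response.

I am confident that the simple version is sufficient. For routine batches, add LPS directly to the day-six cultures at 100 ng/mL and incubate for 48 hours.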